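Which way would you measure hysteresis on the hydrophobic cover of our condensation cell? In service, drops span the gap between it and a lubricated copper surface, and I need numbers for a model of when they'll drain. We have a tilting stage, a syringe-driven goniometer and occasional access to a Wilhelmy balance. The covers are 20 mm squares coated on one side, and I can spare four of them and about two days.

I'd use the goniometer to measure advancing and receding angles with the needle in the drop, since your model needs both. Skip the Wilhelmy balance, because the uncoated back and edges would contribute to the force.

1. On day one, measure three clean covers at three to five spots each. Using a thin needle, grow a 3 µL drop to about 20 µL at 0.05 to 0.1 µL/s, then withdraw. Take angles only while the contact line moves, with a tangent or polynomial fit. Start larger if the needle distorts the drop before it recedes.

2. Overnight, run two of those covers in the cell, then remeasure where drops bridged, without cleaning. Lubricant can cloak drops and reach the cover, so these are the angles I'd model with. If it only partly wets your coating, it can form a ridge that pins the drop, so clean angles could badly underestimate retention. A wider angle range after use would suggest this. Measure the surface tension of lubricant-exposed water by pendant drop too.

3. On day two, mount a used cover opposite the lubricated copper at the service gap on the tilting stage. Tilt at about 0.5°/s and record when bridges of several volumes slide. Watch both ends, since the copper end may slide while the cover end stays pinned. Keep the fourth cover as an untouched reference.

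Estimate the cover's retention as kγw(cos θr − cos θa), where w is the contact width, and fit k, which is of order one, from the tilt runs. If the receding angle stays erratic, use the measured sliding thresholds directly, as they also include the copper's contribution.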